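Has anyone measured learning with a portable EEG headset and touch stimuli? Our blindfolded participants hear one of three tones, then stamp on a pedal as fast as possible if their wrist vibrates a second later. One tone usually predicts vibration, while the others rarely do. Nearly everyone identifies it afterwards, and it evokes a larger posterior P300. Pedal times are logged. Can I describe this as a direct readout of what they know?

Not yet. Your equipment differs from the usual screen and keyboard, but people can still know the tone and get ready only sometimes. The larger P300 may mark those occasions, leaving a knowledgeable but relaxed participant with almost no effect.

Take correct trials from people who identified the tone, split them into early and late phases, and measure posterior amplitude 300–600 ms after tone onset.

Start by holding pedal time steady. Give each unlikely-vibration trial a likely-vibration partner from the same person, within 5 ms in response time, choosing the closest in the session and never reusing it. Average likely minus unlikely, then redo this at 10 and 15 ms. Inspect the leftover timing imbalance.

Now hold the tone steady. For the predictive tone alone, calculate amplitude in the quickest third minus the slowest third. Bootstrap both contrasts by participant.

If your effect disappears in the first and returns in the second, call it proactive cue use and let the identification test measure knowledge. Wide intervals could still hide a small knowledge signal. Reports from different labs conflict, so verify this with your own setup.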